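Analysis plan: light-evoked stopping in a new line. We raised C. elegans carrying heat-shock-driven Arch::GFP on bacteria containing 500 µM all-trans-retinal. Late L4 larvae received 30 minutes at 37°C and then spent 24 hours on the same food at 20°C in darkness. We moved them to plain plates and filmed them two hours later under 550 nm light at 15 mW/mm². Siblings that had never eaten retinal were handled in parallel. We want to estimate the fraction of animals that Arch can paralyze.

A hasty reviewer might wrongly dismiss these counts because the assay plates lacked retinal. That objection applies when feeding ends at or shortly after heat shock, since free retinal seems to run short within about 6 hours and Arch needs about 12 to become fully effective. Our animals ate retinal for 24 hours after induction, so their Arch had already loaded, and loaded Arch can work for at least another day. We will therefore proceed as usual, dividing animals stopped by animals tested, reporting a binomial confidence interval, and comparing with the unfed siblings.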